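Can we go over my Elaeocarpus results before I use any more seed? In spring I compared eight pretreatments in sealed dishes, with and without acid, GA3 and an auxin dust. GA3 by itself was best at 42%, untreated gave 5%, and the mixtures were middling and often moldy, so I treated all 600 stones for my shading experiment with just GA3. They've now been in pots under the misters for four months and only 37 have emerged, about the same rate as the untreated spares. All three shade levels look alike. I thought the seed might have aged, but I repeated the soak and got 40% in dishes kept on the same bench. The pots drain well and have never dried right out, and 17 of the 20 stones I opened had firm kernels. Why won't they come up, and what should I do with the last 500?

My best bet is that the misters wash out the GA3 before it gets through the stone, whereas a sealed dish keeps it there. The mixtures you dropped could win in pots, since acid may let GA3 in and the dust may mold less with drainage. That's unproven, so test it. Next likeliest is that misting keeps the stones too cool or short of air. Your repeat test rules out aging.

Start with 210 stones, using three lots of ten per treatment. In misted pots, compare untreated, GA3 alone, acid plus GA3, and acid plus GA3 plus auxin, at your spring doses. Scarify first, since acid degrades the hormones, then neutralize, wash and dry. Soak in GA3, dry, and dust last.

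Give the other three groups just GA3, in sealed dishes, dishes with the stones rinsed daily, and bagged pots of just-moist mix. If rinsing cuts germination sharply, leaching is likely. If only misted pots fail, suspect cold or wetness and compare temperatures. Count for at least two months, and pot up the sprouts to check that they transplant well.

If a mixture or bagged pots match the dishes, sow the other 290 that way. Otherwise, germinate them in dishes and pot them as the roots appear, which at 40% gives about 115 seedlings. Assign them randomly to shade levels within each week's batch. That measures shade effects on growth, so if germination is your question, shade the dishes too.

Keep the original stones too, since about 85% still look sound. Sieve them out, wash them, and try 50 in dishes after another GA3 soak, and 50 in pots after drying, acid and GA3. If they respond, you could roughly double your supply.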